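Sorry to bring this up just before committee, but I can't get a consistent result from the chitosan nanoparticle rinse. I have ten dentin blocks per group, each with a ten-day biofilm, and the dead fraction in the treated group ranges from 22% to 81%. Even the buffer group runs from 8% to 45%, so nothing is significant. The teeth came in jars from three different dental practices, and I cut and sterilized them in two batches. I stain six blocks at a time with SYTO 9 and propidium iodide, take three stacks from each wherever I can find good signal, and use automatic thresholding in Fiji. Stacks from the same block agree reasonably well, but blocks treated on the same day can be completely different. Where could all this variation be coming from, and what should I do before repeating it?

My best bet is the dentin itself, since stacks agree within blocks while blocks treated together differ. The practices may have used different storage fluids, and residual thymol, formalin or bleach could affect even your controls. Tooth age, tubule sclerosis and sterilization batch add more variation. Next come automatic thresholding, which shifts with each block's background, and unequal waits after staining.

Before committee, reanalyze with one fixed threshold per channel, provided acquisition settings matched. If the spread shrinks, analysis was contributing. Then plot dead fraction by practice, sterilization batch and position within each six, as far as records allow. Clustering implicates the teeth, while a trend with order implicates timing. Phone the practices about their jars, too. Bleach during storage or preparation, especially with EDTA, may make dentin itself stain red, so if any was used, stain a sterile block from that lot to check.

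For the repeat, collect teeth in one bleach-free storage solution, rinse thoroughly and sterilize together. Cut paired blocks from each tooth, one for chitosan and one for buffer, and analyze them as pairs. Stagger staining so each gets 15 minutes and the same wait, and image five preset positions, because hunting for signal biases the result. Set thresholds using live, killed and sterile chitosan-treated blocks.

Pilot six buffer blocks first. If they still scatter widely, switch to bovine dentin and add colony counts. Tell the committee the result is inconclusive so far, and show them the paired design.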